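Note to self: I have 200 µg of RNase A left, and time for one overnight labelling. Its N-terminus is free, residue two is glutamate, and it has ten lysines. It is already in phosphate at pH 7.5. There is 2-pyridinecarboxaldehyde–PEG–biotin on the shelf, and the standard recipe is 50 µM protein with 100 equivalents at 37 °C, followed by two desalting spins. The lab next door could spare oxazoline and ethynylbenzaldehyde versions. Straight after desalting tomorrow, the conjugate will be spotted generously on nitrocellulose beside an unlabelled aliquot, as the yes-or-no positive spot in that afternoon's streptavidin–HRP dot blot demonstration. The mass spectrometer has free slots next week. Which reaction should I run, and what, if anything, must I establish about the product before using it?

At 13.7 kDa, your 200 µg is about 15 nanomoles, which makes roughly 290 µl at 50 µM, with the reagent at 5 mM. The pyridinecarboxaldehyde needs a free N-terminus and a second residue other than proline, and you have both. Phosphate at pH 7.5 suits it, and RNase A should easily tolerate a night at 37 °C.

The ten lysines can form transient imines, but they lack the neighbouring backbone amide that closes the ring. Even if some biotin ended up elsewhere, streptavidin would give the same yes.

Incomplete conversion matters little at this scale. A 2 µl spot holds around 100 picomoles of protein. With only ten percent labelling and half the protein lost in desalting, you would still apply five picomoles of biotin, hundreds of times what an ordinary streptavidin–HRP blot should need.

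The adduct can slowly reverse once excess reagent is removed, which is what might tempt you next door. But substantial loss should take many hours to days, and you need one afternoon. Even losing half would leave a strong spot, so a more durable linkage would gain you nothing visible while staking your only protein on unfamiliar conditions.

Could leftover reagent mislead you? If each spin removes about 95 percent, roughly ten micromolar remains. That could rival the conjugate in solution, but a small PEGylated molecule should mostly wash off nitrocellulose before streptavidin arrives, while the protein stays. Your unlabelled spot already covers the possibility that this basic protein simply attracts the detection reagent.

Run the standard reaction with the 2-pyridinecarboxaldehyde–PEG–biotin on your shelf, desalt twice, and spot it straight away beside a similar amount of unlabelled protein, remembering to set that aliquot aside tonight. You need establish nothing about the product beforehand, and a mass spectrum next week would change no decision. I would be very surprised if this failed to give a clear positive.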